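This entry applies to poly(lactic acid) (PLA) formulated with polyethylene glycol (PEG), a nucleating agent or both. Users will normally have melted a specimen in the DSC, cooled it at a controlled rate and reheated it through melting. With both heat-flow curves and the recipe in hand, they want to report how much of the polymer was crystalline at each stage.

These curves arise as two crystal forms, α and α′, grow, convert and melt, each with its own enthalpy. Growth can continue during reheating, so the crystals that melt need not be those left by cooling.

1. **Identify the form for each stage separately, preferably by diffraction.** Mistaking α for α′ exaggerates crystallinity by around 30%. A cooling peak under 100 °C is inconclusive because PEG permits α there. A pre-melting exotherm is also inconclusive because minor α′ can develop on heating without a peak.
2. **Without diffraction, record your assumption.** For about 10–17% PEG without cold crystallization, use α on cooling and α′ for heating gains. For about 5% or less, with weak crystallization near 100 °C and distinct cold crystallization, use α′ for both. For nucleated crystallization completed above 120 °C, use α throughout.
3. **Obtain H(T), the heat needed to melt the existing crystals.** Convert to specific heat, subtract the blend's liquid baseline and integrate from the melt. Divide by actual PLA content, because PEG above 10% may exude.
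4. **Calculate the references at each temperature, since they vary.** Use Δhα = 45.7 + 0.74T − 0.0011T² and Δhα′ = Δhα − 24.8 (J/g, °C).
5. **Report the highest cooling value of H/Δh for the assigned form.** The later drop is put down to rigid amorphous material.
6. **Carry the cooling α fraction, Xα, into reheating.** Add (H − XαΔhα)/Δhα′ to account for α′. Above the conversion exotherm, switch to H/Δhα because only α remains.
7. **Check consistency.** H must coincide for both runs just above the glass transition. Expect conversion heat of roughly 1 J/g for every ten points of α′, as in neat PLA. Much less suggests less α′.
8. **State the calibration and limits.** Other calibrations give larger values. Low-temperature α is directly established only for a narrow case, so check new grades, rates and plasticizers by X-ray.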